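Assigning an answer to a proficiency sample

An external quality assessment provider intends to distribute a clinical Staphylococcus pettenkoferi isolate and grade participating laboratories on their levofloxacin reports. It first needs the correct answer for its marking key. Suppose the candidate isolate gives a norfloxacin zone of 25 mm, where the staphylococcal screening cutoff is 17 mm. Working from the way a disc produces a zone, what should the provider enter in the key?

For S. pettenkoferi, 25 mm is small, since about 36 mm is typical. A zone ends where diffusing norfloxacin no longer stops growth, so its diameter reflects species, growth rate and inoculum as well as resistance. Inferring levofloxacin activity requires resistant isolates to fall below 17 mm. In this species they can pass, possibly because their zones start so wide. The key therefore needs a direct measurement, whatever the diameter. Determine the levofloxacin MIC by broth microdilution, entering resistant above 1 mg/L, or susceptible at increased exposure above 0.001 up to 1 mg/L.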